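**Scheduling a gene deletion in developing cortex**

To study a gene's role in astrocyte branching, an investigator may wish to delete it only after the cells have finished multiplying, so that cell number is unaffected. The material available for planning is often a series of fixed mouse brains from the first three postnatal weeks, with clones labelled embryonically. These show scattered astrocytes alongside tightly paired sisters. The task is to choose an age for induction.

Paired sisters remain common after proliferation subsides. Because separation slows along with division, about 20% of labelled astrocytes are paired at days 4, 7 and 21 alike. Waiting for pairs to disappear would therefore postpone deletion past much of the growth under study. Instead, calculate the percentage of labelled astrocytes positive for EdU or Ki67 at each candidate age, and induce at the earliest age when it approaches zero. Pair counts describe only where cells sit. The 20% value rests on limited evidence, so confirm it in the line being used.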